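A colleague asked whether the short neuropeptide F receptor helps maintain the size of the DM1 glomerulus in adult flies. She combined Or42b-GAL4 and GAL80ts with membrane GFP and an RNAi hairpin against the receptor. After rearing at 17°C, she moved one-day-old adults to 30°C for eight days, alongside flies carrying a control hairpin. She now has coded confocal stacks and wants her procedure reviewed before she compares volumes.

Most people would outline DM1 blind and compare raw volumes between the two hairpins, and that is the right analysis here.

A long, hot induction in young adults deserves a second look when the transgene is tetanus toxin light chain. That protein can harm olfactory axons, more so in younger animals and at higher expression, making injury look like a consequence of silencing. Such experiments should start with about eight adult days at 17°C and only four or so at 27.5°C. Her flies, however, express a hairpin and GFP. There is no toxin dose to limit, and a cooler, briefer shift might simply leave more receptor protein in place. Eight days at 30°C is a reasonable schedule for RNAi.

She should segment every stack by the same criteria, average the two lobes to obtain one value per fly, and report the difference between genotypes with a confidence interval. The ordinary RNAi checks still apply, namely verifying knockdown and confirming any phenotype with an independent hairpin. The induction needs no revision.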